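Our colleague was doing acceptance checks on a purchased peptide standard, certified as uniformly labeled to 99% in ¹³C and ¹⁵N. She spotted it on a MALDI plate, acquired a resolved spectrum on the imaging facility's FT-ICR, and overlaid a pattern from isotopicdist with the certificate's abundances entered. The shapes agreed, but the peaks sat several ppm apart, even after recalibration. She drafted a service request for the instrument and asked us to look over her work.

The request should wait until the overlay has been tested. Near complete labeling, changing only the abundances in isotopicdist can displace peptide peaks by 5 ppm or more, whatever the ion source. The evidence is slim and the direction uncertain, so she should not subtract an offset. She should redraw the overlay with the direct centroid calculator emass, then run both programs at 100%. The correct mass is the unlabeled monoisotopic value plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Service is worth considering only if a simulator that hits this well within 1 ppm still disagrees with her spectrum.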